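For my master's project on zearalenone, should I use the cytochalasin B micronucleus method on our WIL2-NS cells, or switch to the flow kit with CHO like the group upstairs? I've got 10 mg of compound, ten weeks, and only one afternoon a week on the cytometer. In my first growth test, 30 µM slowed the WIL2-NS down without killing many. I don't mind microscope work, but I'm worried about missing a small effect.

Stay with WIL2-NS and cytochalasin B. Scoring only binucleates restricts the analysis to cells that have divided, which helps with a compound that slows growth. Flow counts more cells, but learning a new line and method on one afternoon a week could use half your project.

You have plenty of compound. Dissolving 10 mg in 0.63 mL DMSO gives 50 mM, and a 2 mL culture at 30 µM uses only about 19 µg. Freeze small aliquots away from light.

Spend two weeks on a pilot, trying 5, 10, 20, 30, 45 and 60 µM with DMSO at 0.2% throughout. Treat for 24 hours, wash, then add cytochalasin B at 4.5 µg/mL for about 24 hours. Calculate the proliferation index (CBPI) from 500 cells per culture and choose four concentrations reaching 50 to 60% cytostasis. Check cell counts too, since recovery after washing can understate toxicity. If binucleates are scarce, lower the dose or harvest a few hours later. Include mitomycin C, starting around 50 to 100 ng/mL, as your positive control.

Then run three independent experiments in weeks three to seven, with duplicate cultures and 1,000 binucleates scored per culture. At a background of 1 to 2%, those 6,000 cells per concentration should reveal a doubling comfortably, although a 20 to 30% rise could escape you. Doubling the vehicle cultures is a cheap way to improve sensitivity, as is testing for a dose trend with experiment as a block. Code the slides, make spares, and score as you go, allowing 30 to 60 minutes each.

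If the first run is negative despite slowed growth, add a 48 hour exposure with its own controls and the same cytochalasin B step. Recheck toxicity and keep cultures below one million cells/mL. Oestradiol can need that long in TK6 cells, possibly because slowed cells must divide with the compound present, though for zearalenone in WIL2-NS this is only a precaution.

That leaves three weeks for a repeat and writing. If you get a positive, centromere FISH on spare unstained slides stored at minus 20 °C would distinguish chromosome loss from breakage. I'd switch to CHO and flow only if your pilot gives a high, erratic background or poor binucleate yields, and the group upstairs can run your samples alongside theirs.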